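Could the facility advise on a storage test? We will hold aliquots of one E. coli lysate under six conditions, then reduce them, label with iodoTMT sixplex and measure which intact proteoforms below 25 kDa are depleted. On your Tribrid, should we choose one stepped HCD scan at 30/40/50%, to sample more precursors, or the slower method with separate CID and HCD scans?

Variation between cultures would normally be the first objection, but all your aliquots come from one lysate. The choice turns instead on asking one operation to do two jobs. Where one job takes much more energy than the other, a moderate setting completes only the easier one. For you, sequencing is the easy job and releasing the tags' reporters is the hard one, so the faster method would identify many proteoforms whose stability you could never score.

Take the slower method, with CID at 25% normalized energy to identify each precursor and HCD at 80% to quantify it. Intact proteoforms shed reporters poorly under the stepped scan, leaving perhaps a quarter of cysteine-containing identifications with six channels, however sensible their ratios appear. Separate scans roughly double the number quantified, despite fewer identifications, though completeness still reaches only about 60%. Rank your storage conditions using cysteine-containing proteoforms with all six reporters, and don't score an empty channel as degradation.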